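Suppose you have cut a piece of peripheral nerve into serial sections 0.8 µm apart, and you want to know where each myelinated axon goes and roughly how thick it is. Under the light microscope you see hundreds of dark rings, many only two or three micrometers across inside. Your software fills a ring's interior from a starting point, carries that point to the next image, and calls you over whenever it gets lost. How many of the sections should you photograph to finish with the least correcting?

Photograph and trace all of them. Taking every second section halves the number of steps, but for small axons it more than doubles the chance of failure at each step. You should expect about a third more corrections overall, and nearly half as many again if you take every third section.

The likely reason is that a small interior is only a few pixels wide. A little wandering, shape change or misalignment puts the carried point, the seed, outside it. You might calculate that a tilted axon would shift by less than its radius, but that assumes a straight, regular tube and can promise a margin you do not have.

Here is the procedure. First, measure inner areas on one section and convert them with d = 2√(area/π). If many diameters are below 4 µm, plan on 0.8 µm spacing.

Second, aim for about ten pixels across an axon, and align the images. Leave them in grayscale, since binarizing can open gaps in the myelin and let fills leak.

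Third, before omitting anything, trace a short stretch at full, half and one-third sampling. Use the same axons each time, including the smallest in their true proportion.

Fourth, compare total stops over the same length of nerve. Your budget is axons × images × the stop rate at that spacing. Without a pilot, multiply the 0.8 µm total by about 1.35 for half sampling or 1.45 for one-third sampling.

Fifth, propagate each axon, drawing circles by hand where interiors are too small to fill.

Finally, look for errors that caused no stop. These include jumping paths, traces that follow pale gaps between sheaths, and abrupt area changes. Express those changes as percentages of each axon's mean, remembering that small axons fluctuate more.

The multipliers rest on limited evidence and count interruptions rather than hours, so let your own pilot decide.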